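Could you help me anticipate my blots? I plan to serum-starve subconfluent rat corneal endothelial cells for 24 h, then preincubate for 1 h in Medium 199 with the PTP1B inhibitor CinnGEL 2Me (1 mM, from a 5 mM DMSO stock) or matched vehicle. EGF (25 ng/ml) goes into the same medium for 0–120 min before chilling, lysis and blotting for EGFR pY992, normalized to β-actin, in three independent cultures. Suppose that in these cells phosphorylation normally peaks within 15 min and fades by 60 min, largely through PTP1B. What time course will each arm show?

An inhibitor brings its solvent with it, and diluting a 5 mM stock to 1 mM leaves 20% DMSO in both arms. That is roughly 2.8 M, whereas cells usually tolerate about 0.1–0.5%. One to three hours of this will cause severe osmotic and membrane injury, probably with rounding, detachment and death.

I would therefore expect weak or erratic pY992 in both arms, rather than a brief control peak and a prolonged signal with inhibitor. Matched vehicle and β-actin normalization cannot restore normal signaling. Make a stronger stock or titrate the inhibitor into the micromolar range, keeping DMSO near 0.1%, and confirm that vehicle-treated cells peak by 15 min and fade by 60.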